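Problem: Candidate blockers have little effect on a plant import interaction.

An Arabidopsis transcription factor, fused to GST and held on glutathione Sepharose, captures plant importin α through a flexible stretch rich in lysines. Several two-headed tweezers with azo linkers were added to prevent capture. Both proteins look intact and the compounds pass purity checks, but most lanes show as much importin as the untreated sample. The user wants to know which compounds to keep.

Most people would raise the dose and repeat the pull-down. However, these tweezers can bind Sepharose, losing free inhibitor or tethering prey, and more compound may not help. Mix each with importin and bait-free beads. Persistent yellow colour or compound-dependent importin retention invalidates that assay.

Discard nothing until you have measured anisotropy without resin. Incubate 50 nM Cy5-labelled peptide covering the stretch with about 20 µM of each compound, if soluble, alongside a solvent control. Only then add importin, since an established tight complex may resist displacement. Titrate with consistent timing, keeping peptide and compound concentrations unchanged.

Obtain KD from r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F). Here S = F + x + KD, F is total peptide, x is total importin, and r0 and rmax are the free and saturated anisotropies.

Keep compounds that reproducibly raise apparent KD most over solvent. Curves without plateaus cannot be finely ranked. Evidence across protein pairs is thin, so check yours for aggregation and optical artefacts, using total intensity and free dye.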